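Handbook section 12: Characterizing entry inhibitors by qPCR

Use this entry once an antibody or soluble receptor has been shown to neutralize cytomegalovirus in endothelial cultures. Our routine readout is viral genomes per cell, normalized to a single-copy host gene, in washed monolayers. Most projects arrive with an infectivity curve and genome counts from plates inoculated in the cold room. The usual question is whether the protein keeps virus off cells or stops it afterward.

1. Preincubate virus for two hours at 37°C with buffer, a neutralizing dose of inhibitor, or inactive protein. Split each mixture so that binding and infectivity are comparable.
2. Bind one portion on ice for 60–90 minutes, wash and extract. This may report only heparan sulfate tethering.
3. **Always run a 37°C plate too.** An inhibitor that changes nothing on ice can halve warm retention. Inoculate for 20 minutes, replace with medium containing the same treatment, and wash and extract 100 minutes later.
4. Omit protease stripping, because surface and internal genomes both count.
5. Calculate A as treated divided by control genomes per warm cell. Low A despite normal cold binding suggests impaired stable attachment.
6. Image dual-labeled virus in parallel, because qPCR cannot score penetration. P is the treated-to-control ratio of envelope-free capsid fractions, and A × P approximates delivery. Normal binding in both arms with low P supports a penetration block.
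7. Sample early times, since degradation also lowers counts and the temperature effect rests on limited evidence.
8. If you have only cold data, state that stable attachment at 37°C was not tested.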